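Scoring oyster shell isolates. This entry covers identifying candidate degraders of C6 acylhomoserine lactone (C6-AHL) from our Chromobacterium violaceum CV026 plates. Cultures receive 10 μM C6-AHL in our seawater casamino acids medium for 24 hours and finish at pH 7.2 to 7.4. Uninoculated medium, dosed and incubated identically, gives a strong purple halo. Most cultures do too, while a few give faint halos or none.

Rejecting these plates because of the medium would waste valid results. Seawater casamino acids medium sometimes abolishes halos without cells, requiring incubation of pelleted cells in phosphate-buffered saline. Our incubated, uninoculated medium gives a strong halo, so proceed normally.

1. Keep the incubation in growth medium, since transferring cells would discard secreted enzymes.
2. Compare each halo with that run's incubated control, because it accounts for effects of the medium.
3. Record faint or absent halos as candidates, since halo loss still needs chemical confirmation.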